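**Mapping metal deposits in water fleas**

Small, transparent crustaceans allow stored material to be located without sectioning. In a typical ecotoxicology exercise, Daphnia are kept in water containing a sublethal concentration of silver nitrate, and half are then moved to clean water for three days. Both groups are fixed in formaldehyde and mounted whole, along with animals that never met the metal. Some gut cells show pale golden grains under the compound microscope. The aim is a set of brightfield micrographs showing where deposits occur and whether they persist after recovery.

Direct photography may understate the deposits, since golden grains barely differ from the illuminated background. An animal could then appear to have cleared material that it still holds. Silver inclusions can also darken under ultraviolet light, so their appearance may reflect earlier viewing.

This sensitivity can be put to use. In fixed Drosophila garland cells, about 10 seconds of light from a 100 W mercury lamp through a DAPI filter leaves the inclusions permanently brown, probably through the formation of metallic silver. The evidence is qualitative and comes from those cells, so work on Daphnia must begin with a pilot.

1. Allow the lamp to warm up, and select the objective to be used for photography.
2. Take brightfield pictures of a spare silver-treated animal before irradiation and after 5, 10, 20 and 40 seconds of accumulated exposure through the DAPI filter.
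3. Do the same with an animal kept without silver, so that food and natural pigment are not mistaken for deposits.
4. If browning is specific to treated animals, adopt the shortest exposure that gives the full change. If nothing changes, use ordinary brightfield. Grains that are dark already have little to gain.
5. Choose camera settings on a developed specimen and hold them constant, together with the objective, lamp attenuation and fluorescence field diaphragm.
6. Capture any fluorescence images first, with equal exposures, to avoid losing them to bleaching.
7. Find each region by transmitted light, irradiate it for the timed interval, and close the shutter. Include apparently clear regions, and space the fields so that none is dosed twice.
8. Photograph in brightfield at several depths and combine the planes by focus stacking.

Equal treatment of the exposed, recovered and unexposed groups is the essential condition. Report the location and presence of grains. Their darkness is not a validated measure of silver, and a claim about the amount eliminated requires elemental analysis.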